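A hasty reader, seeing equally long electrical beats in two paced lines of stem-cell-derived heart cells, would conclude that their genetic difference has no effect. Yet pacing, applied to make the comparison fair, can hide a difference seen in spontaneous beats, probably because each stimulus arrives before the starting voltages have drifted apart.

Slow division in human U2OS cells carrying the FUCCI-4 cell cycle reporter is similarly misleading. One of its components, a fluorescent histone, can itself slow proliferation, possibly by interfering with chromatin. In each case, a measuring convenience has become an experimental treatment.

**Worked case**

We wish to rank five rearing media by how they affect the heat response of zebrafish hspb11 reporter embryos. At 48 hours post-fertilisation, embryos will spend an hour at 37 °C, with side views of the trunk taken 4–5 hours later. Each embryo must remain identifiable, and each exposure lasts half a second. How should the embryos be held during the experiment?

Any restraint acts on a working animal, and so may change what it does. Continuous tricaine is the obvious choice. Like pacing, it would override spontaneous activity, and like the histone, it would be present in every group. It is known to abolish this reporter's response to such heating, so all five media would seem to prevent stress. Unlike the histone, however, it need not be given up altogether, because stillness is required only after the response has developed.

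Mild heat apparently induces the hspb11 reporter through increased muscle activity, so the heating hour must be free of anaesthetic. House embryos singly in small wells that permit movement, with 20–30 heated and 20–30 unheated per medium. Confirm that warming increases twitching. Rank the media by mean heated fluorescence over mean unheated fluorescence, immobilising the embryos only to take those images.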